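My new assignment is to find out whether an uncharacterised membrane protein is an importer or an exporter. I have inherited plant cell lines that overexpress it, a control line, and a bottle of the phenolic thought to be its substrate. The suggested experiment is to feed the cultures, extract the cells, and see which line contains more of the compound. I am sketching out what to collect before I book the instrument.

What will the compound have become by harvest? If the cells glycosylate it quickly, most of what they hold will escape an assay for the parent. An exporter could cut that reserve sharply and still leave more free compound inside, and I would get the answer backwards. Evidence on how commonly this happens is thin, so I need to check my own system.

I will start by looking for derivatives in LC-MS runs of controls with and without feeding. If there are hardly any, I can follow just the parent in cells and medium. Otherwise I need a glycoside standard too.

Above all, I must keep the filtrate. I will use equally dense, identically induced cultures, freeze both fractions straight after filtering, and make acidified methanol extracts of the cells. Adding moles of parent and conjugates gives C inside and M outside. After checking C + M against what I added, I will compare C/(C + M) across lines. A drop, matched by a gain in the medium, argues for net export, while the converse argues for import.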